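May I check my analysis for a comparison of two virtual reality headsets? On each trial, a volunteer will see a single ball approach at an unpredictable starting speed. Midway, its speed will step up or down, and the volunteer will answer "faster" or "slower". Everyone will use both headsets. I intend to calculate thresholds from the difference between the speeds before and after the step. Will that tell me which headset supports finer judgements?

Each trial contains just one approach, so the before-and-after difference is exactly the signal your volunteers must judge. That measure can mislead in two-interval designs where a step is centred on a steady comparison speed. There the intervals differ by half the step, and counting all of it exaggerates any disadvantage against ordinary discrimination. You have no comparison interval, and the unpredictable start makes final speed a poor guide.

Calculate the signed step as speed after minus speed before. If you prefer percentages, divide by the starting speed and say so. For each person and headset, fit a cumulative Gaussian to the proportion of "faster" answers against that step. The 50% point gives the bias, and half the distance between the 25% and 75% points gives the threshold.

Use the same distribution of starting speeds on both devices and counterbalance their order. Then estimate the paired threshold difference with a confidence interval. Keep the full step as your measure, and prefer the lower-threshold headset if that interval excludes zero.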